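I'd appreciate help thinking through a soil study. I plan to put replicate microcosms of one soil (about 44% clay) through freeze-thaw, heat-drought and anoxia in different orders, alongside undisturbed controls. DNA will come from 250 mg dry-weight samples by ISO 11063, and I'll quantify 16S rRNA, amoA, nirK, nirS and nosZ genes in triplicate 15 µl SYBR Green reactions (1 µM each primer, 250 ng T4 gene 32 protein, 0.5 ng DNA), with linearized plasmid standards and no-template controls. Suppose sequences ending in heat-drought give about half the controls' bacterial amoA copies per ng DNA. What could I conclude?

Quantitative PCR infers copy number from the cycle at which fluorescence crosses a threshold, so a halving is a delay of about one cycle. Humic substances carried through a soil extraction can cause such delays, which makes it reasonable to ask whether inhibition could produce this one.

For that, the heat-drought extracts would have to be consistently more inhibitory than the controls at working dilution. You are loading only 0.5 ng of DNA, which typically means diluting a soil extract tens of times or more, and T4 gene 32 protein relieves much of the remaining inhibition. All the microcosms also contain the same soil, extracted the same way, so any residual effect should be largely shared. Inhibition is an unlikely source of a twofold difference here, and your 16S reactions on those extracts would expose any general suppression anyway.

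Provided the difference holds across replicate microcosms, you can conclude that sequences ending in heat-drought leave ammonia-oxidising bacteria at about half their control representation in the soil DNA. That fits their biology, since they grow slowly and are slow to rebound from heat and desiccation. If sequences containing the same stresses with heat-drought earlier show a smaller drop, then order matters, whether through recovery time or the effects of prior stress.

Report it as a fall in the relative abundance of bacterial amoA, and use your DNA yields to give copies per gram of dry soil alongside it.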